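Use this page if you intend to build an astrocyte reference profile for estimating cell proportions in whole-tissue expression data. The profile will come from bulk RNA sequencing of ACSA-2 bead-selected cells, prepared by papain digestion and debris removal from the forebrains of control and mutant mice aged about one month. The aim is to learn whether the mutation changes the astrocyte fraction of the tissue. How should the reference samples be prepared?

The usual approach is to sequence the eluate and accept it because astrocyte markers are abundant, but that identifies only the majority cell type. In young, myelinating forebrain, about a third of the eluate can be O4-positive, for unknown reasons. Oligodendroglial transcripts would then enter the astrocyte reference and could distort the estimated proportions. The figure rests on sparse data from one mouse colony, so measure your own.

1. Stain a standard eluate from each genotype for ACSA-2, O4, viability and a cell-permeant nuclear dye. Scoring live, nucleated singlets separates intact contaminants from fragments.
2. Keep the standard method if O4-positive cells are rare in both, since depletion may lose astrocytes and its effect on expression is unsettled. Improve cleanup first if debris or doublets dominate the signal. Continue below if intact positives are common or unequal.
3. Dissociate fresh tissue, remove debris and red cells, and block Fc receptors to limit nonspecific antibody binding.
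4. Add anti-O4 MicroBeads (Miltenyi 130-094-543) as the datasheet directs and run a magnetic column. Keep the flow-through, because most of the O4-positive material stays behind.
5. Incubate the flow-through with ACSA-2 MicroBeads (130-097-678) and recover the bound cells, which are your astrocyte fraction. Two MS column passes are workable.
6. Check purity by flow cytometry on an aliquot stained with ACSA-2-APC and O4-PE, both at 1:75, for 15 minutes at 4 °C, followed by DAPI. Roughly 85% is possible, but this too is only a planning estimate.
7. Divide one suspension between the old and new procedures. Compare astrocyte recovery, and Mag or Mog against an astrocyte marker by qPCR, because bound beads could mask the O4 stain.
8. Leave myelin genes out of the astrocyte signature unless you have located them in astrocytes, since carry-over can survive depletion.

Build the reference from depleted cells if recovery is sufficient and myelin transcripts decline. If either test fails, collect the cells by fluorescence sorting.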